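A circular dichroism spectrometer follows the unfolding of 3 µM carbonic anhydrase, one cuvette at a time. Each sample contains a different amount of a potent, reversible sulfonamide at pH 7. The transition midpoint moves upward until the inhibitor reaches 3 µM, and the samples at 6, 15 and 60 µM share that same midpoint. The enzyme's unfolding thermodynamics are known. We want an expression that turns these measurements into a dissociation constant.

A quick fit to all the cuvettes would make Kd too large, as mass balance shows.

At the midpoint Tm, half the active protein Pt is unfolded. With unfolding constant Ku, free native protein is Pt/(2Ku), leaving (Ku − 1)Pt/(2Ku) bound. Binding equilibrium makes free ligand Kd(Ku − 1), so total ligand is:

Lt = (Ku − 1)[Kd + Pt/(2Ku)]

For large shifts, Kd(Tm) ≈ (Lt − Pt/2)/Ku. Equilibrium therefore requires Tm to rise with dose. If Tm stalls, perhaps through slow dissociation, Ku stays fixed, and 60 µM implies roughly forty times the Kd that 3 µM does.

So measure Pt carefully, calculate Ku relative to the ligand-free midpoint, and solve using only the first saturated point. Convert to the reporting temperature using the binding enthalpy.

Choosing that point is empirical and little tested. Check it by weakening binding at pH 5, with unfolding parameters for that pH. Multiply each Kd by the binding-competent fractions, 1/(1 + 10^(pKa − pH)) for sulfonamide and 1/(1 + 10^(pH − pKa)) for zinc-bound water. These intrinsic constants should agree within about twofold, or the estimate remains unconfirmed.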